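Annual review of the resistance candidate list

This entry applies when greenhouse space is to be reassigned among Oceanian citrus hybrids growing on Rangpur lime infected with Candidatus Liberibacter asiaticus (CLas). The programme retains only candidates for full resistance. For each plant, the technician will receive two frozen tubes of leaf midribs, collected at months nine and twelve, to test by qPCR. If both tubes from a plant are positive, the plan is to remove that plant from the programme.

A positive result arises when CLas, carried from the rootstock in phloem sap, leaves enough DNA in the sampled tissue to amplify. What that means depends on the tissue. Several Oceanian genotypes on infected Rangpur lime have positive stems while their leaves and forced regrowth stay negative and their budwood does not transmit, so a signal found only in the stem is no reason to remove a plant.

The tubes in this review contain midribs. Whether stem-only signals come from dead bacteria or from live patches, a plant with reproducibly positive leaves does not have that pattern and is not fully resistant. The ordinary reading applies.

1. Match both tubes to the plant's label and collection dates. The decision concerns an individual plant, and the two dates show whether its result is reproducible.

2. Extract DNA from 0.5 g of midribs from each tube. Midribs are rich in phloem, where the bacterium lives, and a fixed mass keeps extractions comparable.

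3. Run the 16S qPCR on 100 ng of DNA per reaction. The scoring limits are intended for that input.

4. Include the standard infected sweet orange and uninfected controls. The first shows that the assay detects infection, and the second reveals contamination or background signal.

5. Score a Ct up to 34 as positive, between 34 and 36 as suspect, and above 36 as negative. Fixed limits keep calls consistent between operators and prevent a borderline signal from counting as a positive.

6. Leave plants without two positive results on the normal 24-month leaf monitoring schedule. They have not met this review's condition for removal, and their screen is still running.

7. Act on plants that are positive on both dates, because repeated detection in leaves answers the programme's question. Record each as not fully resistant, remove it from the candidate list, and reassign its bench space.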